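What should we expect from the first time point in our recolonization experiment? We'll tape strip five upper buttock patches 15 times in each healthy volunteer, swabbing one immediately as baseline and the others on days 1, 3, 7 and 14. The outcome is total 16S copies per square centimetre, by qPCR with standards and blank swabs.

Your starting sample follows a treatment that may leave nothing behind. That causes trouble when it must reveal who was present, because background then passes for a community. In sequencing studies, such a wound swab makes later samples look falsely distant, which is why they take a deep baseline at about 10 strips on the opposite buttock.

You are asking only how much is present, so no community profile is needed, and a nearly empty wound is a legitimate starting point.

Expect a value at or near the blanks, with later values rising as bacteria return. Depletion at 15 strips varies from lab to lab, so see what your own day 0 readings show. Go ahead with the fresh wound as baseline, reporting anything indistinguishable from blanks as below detection.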